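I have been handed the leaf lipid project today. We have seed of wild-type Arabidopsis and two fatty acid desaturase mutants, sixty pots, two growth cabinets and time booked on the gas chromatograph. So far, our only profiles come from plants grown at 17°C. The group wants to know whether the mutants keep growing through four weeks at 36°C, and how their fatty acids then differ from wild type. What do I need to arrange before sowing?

Above all, I need the hot cabinet to hold at least 80% relative humidity for all four weeks. I will test it at 36°C with a logger at rosette height. If it falls short, I will add a humidifier or vented covers, then recheck the temperature.

Could I leave it at 60% and water generously? The vapor pressure deficit argues against that. In kPa, VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. I get 2.4 kPa at 60%, against 1.2 at 80%. Small roots probably cannot meet the doubled demand, so all three lines could stall at a temperature they might otherwise tolerate.

I will establish seedlings for seven days at 17°C under continuous light at 120–150 µmol m⁻² s⁻¹, then transfer half. The controls should have a similar VPD, which means roughly 40% humidity at 17°C.

After 25–30 days, having confirmed that new leaves kept appearing, I will harvest expanded rosette leaves. Sampling early would understate acclimation, since the major 18-carbon changes can take over a week and lag behind the 16-carbon ones.

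Next I will run fatty acid methyl esters on the chromatograph and calculate the double bond index as Σ(mol% × number of double bonds)/100. In wild type, I expect roughly 2.4 in the cool cabinet and 1.5 in the hot one. Its 18:3 should drop by more than half, 16:3 should nearly vanish, and 18:2 and 16:0 should each approach a third of the total.

The 80% figure comes from one laboratory's experience, so I will pilot it. If a mutant fails, I will compare humidities at 36°C before blaming its genotype. I also expect the hot plants to be sterile. Seed requires staying below about 34°C, and even 29°C costs about half the yield, so my stock plants will stay cool.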